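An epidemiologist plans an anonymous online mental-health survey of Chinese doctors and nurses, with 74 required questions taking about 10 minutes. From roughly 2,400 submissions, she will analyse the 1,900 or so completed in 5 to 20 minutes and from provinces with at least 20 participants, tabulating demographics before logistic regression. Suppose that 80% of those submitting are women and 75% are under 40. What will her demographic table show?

The table records what the retained respondents say about themselves, so it depends on who submitted and whom the filters removed. She starts with about 1,920 women and 1,800 people under 40, then drops roughly 500 submissions. The percentages will move only to the extent that those 500 differ from the rest.

The time window is the most plausible source of such a difference. Younger people may be more likely to finish in under five minutes, and older people to exceed twenty. However, five minutes allows only about four seconds per question, so that limit mostly catches careless answering, while long times often reflect interruptions at any age. The two cuts also partly offset each other. To bring the under-40 share down to 70%, about 94% of those excluded would have to be under 40. A more plausible ten-point difference between the excluded group and all submitters would shift the result by less than three points. The province rule has no strong reason to select by age or sex.

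An anonymous form also can't tell a clinician from someone claiming to be one, or a considered answer from a random click. Random answers would pull the sex split towards half and half, but there is little reason for many outsiders to complete 74 questions, and any such responses are already in the starting percentages. A young, largely female sample is unsurprising when nurses are recruited online. It would appear even if age and sex had no relationship with mental health.

Her table should therefore show about 80% women and 75% under 40, give or take a few points. That means roughly 1,520 women and 380 men, with about 1,425 people under 40 and 475 aged 40 or over. These figures describe her respondents and need not match the national workforce.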